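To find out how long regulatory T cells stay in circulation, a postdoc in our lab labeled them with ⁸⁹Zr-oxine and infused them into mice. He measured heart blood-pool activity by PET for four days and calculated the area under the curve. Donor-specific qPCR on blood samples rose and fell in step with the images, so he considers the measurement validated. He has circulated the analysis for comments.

Rerun this with deferoxamine, injecting 50 mg/kg into alternating leg muscles 30 minutes before the T cells and three times daily until imaging stops. As cells die, their zirconium enters the circulation and eventually the bones, so the present curve could exaggerate exposure severalfold. Adding a dead-cell control would only make that visible. Continuous treatment clears most of the escaped metal, apparently leaving intact cells labeled. The drug choice is specific to zirconium, and deferiprone does better with ⁶⁸Ga.

The agreement with qPCR is weaker than it looks, because two curves can move together while one is far too high. He should put qPCR into percent injected dose per gram, calculated as 100 × cells per gram ÷ cells injected, and compare areas. The PET-to-qPCR ratio should move toward one with treatment.

He should also keep an arm without deferoxamine, test free isotope with and without it, and verify that it releases no more label from live cells than buffer does. The regimen has had little testing, so a pilot should check tolerability and any effect of iron depletion on these cells.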